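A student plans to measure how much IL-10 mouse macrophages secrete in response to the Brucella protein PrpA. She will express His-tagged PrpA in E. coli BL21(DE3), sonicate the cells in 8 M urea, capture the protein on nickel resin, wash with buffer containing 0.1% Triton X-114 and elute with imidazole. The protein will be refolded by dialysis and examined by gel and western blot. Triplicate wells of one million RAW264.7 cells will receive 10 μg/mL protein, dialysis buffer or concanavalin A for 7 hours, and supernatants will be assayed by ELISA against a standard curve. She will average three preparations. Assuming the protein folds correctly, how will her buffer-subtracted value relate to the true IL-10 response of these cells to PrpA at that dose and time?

The ELISA responds to IL-10 whatever provoked it, so the useful question is what the wells would show if PrpA were inert. Dialysis buffer never passed through E. coli, so subtracting it would leave any response to co-purified lipopolysaccharide or lipoprotein. Neither the gel nor the blot would reveal that, and three preparations could share it.

However, the Triton X-114 wash targets exactly these contaminants, stripping lipid-bearing molecules while the protein stays on the resin. Done thoroughly, it typically removes around 99% or more of the endotoxin, although urea may make it somewhat less efficient. Substantial IL-10 secretion by RAW264.7 cells within 7 hours generally takes roughly nanograms of lipopolysaccharide per mL, more than is needed to trigger TNF. At 10 μg/mL protein, 1 ng/mL corresponds to roughly 1,000 endotoxin units per mg. I would roughly expect a well-washed preparation to carry tens of units per mg or less, so inert PrpA should give a value near the buffer control.

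Detergent carried into the eluate could work the other way, injuring cells and hiding a response, since Triton dialyses poorly. That would take something like tens of micrograms per mL in the well, against 1,000 μg/mL in the wash. Rinsing the resin with detergent-free buffer, followed by elution and dilution into medium, should leave much less.

Her buffer-subtracted value should therefore be a reasonable estimate of the true response to PrpA at that dose and time, with any contribution from residual endotoxin likely to be small and upward. She should use a generous, cold Triton wash and rinse it out before eluting. An endotoxin reading on the final protein would confirm the clearance, and would matter most if the IL-10 signal is barely above background.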